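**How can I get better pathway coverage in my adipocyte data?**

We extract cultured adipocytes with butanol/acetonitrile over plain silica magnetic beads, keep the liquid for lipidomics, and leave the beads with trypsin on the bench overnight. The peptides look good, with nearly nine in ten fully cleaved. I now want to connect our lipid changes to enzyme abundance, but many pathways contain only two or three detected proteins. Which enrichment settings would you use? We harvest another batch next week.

Change next week's digestion before adjusting the enrichment settings. With protein aggregated on silica this way, a short, hot digest with heat-stable rapid trypsin can identify about 25–30% more proteins, which may fill some of your pathway gaps.

Your cleavage figure cannot rule out a loss, because it counts only peptides that came off the beads. An overnight digest can score best on it while finding the fewest proteins.

For 100 µg of protein, take the beads up in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. Add rapid trypsin at 1:10 enzyme:protein and mix for 40 minutes at 60 °C and 1,000 rpm. If cost matters, 1:25 for an hour does nearly as well. Don't assume your ordinary trypsin will survive that heat. Draw off the liquid, acidify with 50 µL of 2.5% trifluoroacetic acid, and desalt.

The gain isn't established across cell types, so first split some spare adipocyte material equally into about four tubes per protocol. Compare identifications, sequence coverage and reproducibility, then build your pathway analysis on the better preparation.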